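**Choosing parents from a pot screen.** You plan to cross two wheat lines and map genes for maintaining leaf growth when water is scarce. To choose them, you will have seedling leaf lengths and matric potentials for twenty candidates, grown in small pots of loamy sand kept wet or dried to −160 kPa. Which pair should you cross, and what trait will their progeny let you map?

Leaf lengths from drying pots can reflect several stresses at once. Moderate drying can raise the penetration resistance of loamy sand about threefold, and resistance of that order shortens the leaves of well-watered, well-fed wheat, more in some cultivars than others. Crossing the extremes could therefore commit you to mapping the wrong trait. How the stunting divides among hardness, water deficit and reduced nitrate supply is unresolved.

**Check.** Before crossing, let plants dry identically packed spare pots to −160 kPa. Probe these and wet counterparts in the root zone with a 2 mm, 30° cone penetrometer. Low, matching values make hardening an unlikely confounder. A clear increase confirms hardening without identifying what restricted the leaves.

**Action.** Give all pots equal nutrients, keep the lines drying at the same rate, and record resistance with matric potential. If the soil hardens and you specifically need water-deficit genes, first try varying strength and matric potential independently. Otherwise, cross the contrasting lines and define the mapped trait as sensitivity to soil drying.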